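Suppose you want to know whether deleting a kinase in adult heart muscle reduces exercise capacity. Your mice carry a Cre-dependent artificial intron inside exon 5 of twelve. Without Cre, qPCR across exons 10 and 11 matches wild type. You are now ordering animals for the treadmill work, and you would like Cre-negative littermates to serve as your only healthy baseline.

Measure the exon 5–6 junction against wild type before settling those groups. The inserted donor can splice straight to exon 6, discarding the rest of exon 5 from some transcripts before Cre and, at an affected locus, essentially all afterwards. Your distant assay counts those messages as healthy. If the nearer junction reads lower, your baseline may be impaired, so put wild-type mice on the treadmill too. Also confirm that losing this piece shifts the frame, or choose another insertion site. Alleles differ and nobody knows how common this is, so test yours.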